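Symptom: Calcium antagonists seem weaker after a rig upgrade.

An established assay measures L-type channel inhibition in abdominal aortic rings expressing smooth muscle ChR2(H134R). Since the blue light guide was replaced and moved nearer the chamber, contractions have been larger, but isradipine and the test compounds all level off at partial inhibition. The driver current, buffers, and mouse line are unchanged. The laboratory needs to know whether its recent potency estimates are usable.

Likely cause: More light now reaches the tissue, despite the unchanged current. Strongly activated ChR2 appears to deliver calcium directly, maintaining force when L-type channels are blocked. Normalizing to the larger contraction cannot correct this, so repeat the affected measurements.

Remedy: Measure irradiance inside the chamber. Obtain plateau tensions during seven-minute exposures across 0.01 to 7 mW/mm², concentrating on values under 0.2. Do this without and then with 1 µM nifedipine, which must virtually abolish a KCl response.

Model each data set as T = Tmax/[1 + (EL50/I)^s], for irradiance I, half-maximal irradiance EL50, and slope s. Locate the brightest light at which tension in nifedipine is no more than 5% of control, and run the assay below it, despite the reduced force. ChR2 can also alkalinize cells, so settings over 0.1 mW/mm² require evidence of stable intracellular pH.

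Verification: Nifedipine should now suppress contraction in fresh rings. If it does not, attenuate further. Redo both curves after any optical change, and confirm new blockers electrophysiologically.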